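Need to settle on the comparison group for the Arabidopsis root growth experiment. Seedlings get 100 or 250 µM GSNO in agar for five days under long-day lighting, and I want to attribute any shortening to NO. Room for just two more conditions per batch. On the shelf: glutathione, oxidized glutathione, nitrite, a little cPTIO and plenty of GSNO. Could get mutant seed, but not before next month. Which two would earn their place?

I'd use 250 µM GSNO plus cPTIO, and 250 µM spent GSNO, assuming you already have an untreated control.

1. GSNO plus cPTIO is your most direct test of NO involvement, because rescue suggests that the shortening needs free NO. Around 100 to 200 µM cPTIO is a usual starting point, and small plates will stretch your supply. If 100 µM GSNO already shortens roots clearly, run both controls at that dose instead, since the scavenger has a better chance of keeping up.
2. Spent GSNO tests the breakdown products together, including oxidized glutathione and nitrite, so it covers more than any single compound on your shelf. Leave some of the same stock under bright light until the pink colour and the absorbance peak near 335 nm have gone, allowing a few days if needed. Vent it, check the pH, and filter sterilize.

If fresh GSNO shortens roots, spent GSNO doesn't, and cPTIO restores growth, you have good support for NO dependence. If spent GSNO works equally well, test oxidized glutathione and nitrite separately next. Failed rescue is less informative, because cPTIO can run out over five days and GSNO can transfer its nitroso group directly to proteins.

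The gap in this design is cPTIO alone, which can alter root growth itself. Swap it in for spent GSNO in one later batch before claiming rescue. If you have too little cPTIO for replication, use spent GSNO and oxidized glutathione at half the GSNO molarity, and describe the effect as requiring intact GSNO. Reduced glutathione is a poorer match and has its own root effects, and the mutants can wait.

GSNO decays under growth lights, so add it to agar cooled to about 45 to 50 °C and use the plates that day. Transfer evenly sized seedlings, mark their root tips and measure new growth daily, which excludes germination effects and catches an early response. Keep treatments on separate plates, and count plates as your replicates.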